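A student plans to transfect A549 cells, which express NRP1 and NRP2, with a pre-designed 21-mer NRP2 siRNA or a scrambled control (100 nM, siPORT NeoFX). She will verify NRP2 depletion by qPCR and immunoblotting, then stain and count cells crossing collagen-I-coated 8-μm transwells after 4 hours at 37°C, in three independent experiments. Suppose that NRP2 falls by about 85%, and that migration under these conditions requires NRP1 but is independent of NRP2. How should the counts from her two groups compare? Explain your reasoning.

Knockdown with 21-mer siRNAs was established in readily transfected mammalian cell lines. It relies on efficient delivery, working RNA interference machinery and a target sequence distinguishable from other transcripts. The 85% depletion shows that these A549 cells meet the first two conditions. The third deserves thought because they also express a related gene, NRP1, on which migration depends. If the siRNA silenced both, counts would fall and NRP2 would wrongly get the credit.

The neuropilins, however, share only about 45% of their amino acids, and synonymous codon differences further break up identical stretches of RNA. Efficient cleavage requires a nearly complete match over about 19 nucleotides, and pre-designed siRNAs are routinely screened against such matches in other genes. To alter migration, this one would have to escape that screening and lower NRP1 protein substantially. Family membership alone makes that unlikely, and probing the existing lysates for NRP1 would readily confirm it.

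The comparison also assumes that the two duplexes burden the cells equally. A dose of 100 nM is fairly high and can produce seed-mediated effects that a scrambled sequence does not reproduce. These are usually modest for any one transcript, and nothing given suggests that this sequence hits a gene limiting motility. Stress from the reagent and RNA load is shared by both groups, while four hours leaves little time for differences in growth or survival to distort counts from equal numbers of viable cells.

The two groups should therefore give about the same counts, with the NRP2 siRNA group near 100% of the scrambled control. NRP1 remains available to support migration, and removing 85% of a protein that the process does not need should leave it unchanged.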